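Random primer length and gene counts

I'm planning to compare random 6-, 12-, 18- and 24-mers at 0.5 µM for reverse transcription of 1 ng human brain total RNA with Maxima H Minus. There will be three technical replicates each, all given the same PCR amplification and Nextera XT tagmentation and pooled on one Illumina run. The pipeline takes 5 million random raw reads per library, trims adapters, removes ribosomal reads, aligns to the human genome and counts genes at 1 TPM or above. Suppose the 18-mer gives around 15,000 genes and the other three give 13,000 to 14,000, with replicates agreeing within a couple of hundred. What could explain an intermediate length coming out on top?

Your primers can act as templates as well as primers. At 0.5 µM in an assumed 10 µl, you have roughly 10 ng of hexamer or 40 ng of 24-mer against 1 ng of RNA. Longer oligos pair with each other more stably, and Maxima also copies DNA, so they can make by-products that compete during amplification. Short primers have the opposite difficulty, holding RNA poorly at Maxima's warm working temperature. Any bead cleanup, and Nextera's poor recovery of short molecules, then selects for whichever primer gave longer cDNA.

Your subsampling also does more than equalise depth. Because it precedes trimming and ribosomal removal, libraries keep different numbers of useful reads. Discarding 85% rather than 90% leaves 750,000 rather than 500,000. At that depth, 1 TPM is around one read, so this could produce your whole gap, even with tight replicates.

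The likeliest explanation is a trade-off: 18-mers prime more stably than shorter oligos while wasting less on by-products than 24-mers, yielding more informative reads. That would be a real advantage per raw read. To learn whether they also capture more distinct transcripts, subsample again to equal numbers of non-ribosomal, exon-mapped reads, and compare the trimmed, ribosomal and unmapped fractions. A surviving lead supports broader capture, while a vanishing one points to usable depth.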